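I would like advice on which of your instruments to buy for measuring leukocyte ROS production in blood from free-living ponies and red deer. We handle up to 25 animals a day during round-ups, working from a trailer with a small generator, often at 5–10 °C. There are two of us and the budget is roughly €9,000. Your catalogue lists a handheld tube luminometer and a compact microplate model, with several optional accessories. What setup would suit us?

I'd choose the handheld tube luminometer, ideally two, with a dry block heater to keep the reactions at 37 °C. The ponies set the capacity you need. Horse blood can take 50 to 60 minutes to peak with PMA, against about 10 to 15 for deer, so a short run can make a slow response look weak.

Animals at a round-up usually arrive one at a time, and tubes let you start each sample after the same short delay. A battery-powered reader also copes better with trailer life and generator interruptions.

Temperature control is the accessory that matters most, because the burst slows sharply in the cold. After the heater, I'd buy a spare battery, a rugged case, a light standard for daily checks and a portable power station to run the block. You don't need injectors. Keep the reader in an insulated box, let it warm up before use to avoid condensation, and ask us to confirm its rated operating temperature with your quote.

As a starting method, use 10 µl of heparinised blood in a final 200 µl of warm buffer with 100 µM luminol, with and without about 1 µM PMA. Read each tube for about ten seconds every five minutes, returning it straight to the block. Allow at least 90 minutes for ponies and 30 to 45 for deer. With duplicate stimulated tubes and one control, you can interleave three animals at once, so one person needs roughly six to seven hours for 25 deer, but about 14 for 25 ponies. If the budget allows, a second handheld gives you a backup and roughly halves that, with both of you reading. Cross-check the two and spread both species across them.

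The microplate model is the better buy if you often have 25 ponies in a day, if animals come through in large batches, or if both of you are needed for handling, since it reads unattended. It would need heating to 37 °C, stable power and a warm, steady bench, ideally indoors within an hour or so of the pens.

Pilot both species to check the dose and peak time, ideally before buying, as the pony timing is only a starting estimate and may shift with your conditions. Extend the run if the curve hasn't turned downward. Take an EDTA sample for neutrophil counts too, and record the time from capture to bleeding, as both strongly affect the signal.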